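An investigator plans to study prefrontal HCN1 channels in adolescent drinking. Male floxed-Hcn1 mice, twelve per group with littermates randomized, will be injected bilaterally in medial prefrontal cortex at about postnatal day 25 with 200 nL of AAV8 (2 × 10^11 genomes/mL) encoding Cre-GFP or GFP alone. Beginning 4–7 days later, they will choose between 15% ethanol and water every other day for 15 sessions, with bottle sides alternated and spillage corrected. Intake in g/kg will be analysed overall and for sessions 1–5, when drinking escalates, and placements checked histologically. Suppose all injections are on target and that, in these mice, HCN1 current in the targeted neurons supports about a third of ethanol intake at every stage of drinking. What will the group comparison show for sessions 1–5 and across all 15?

The comparison depends on how quickly channels disappear relative to the drinking schedule. With alternate-day access, session 1 falls 4–7 days after injection, session 5 at 12–15 days, and session 15 at 32–35 days.

AAV8 must enter cells, form a double-stranded genome and express enough Cre to recombine both alleles, which takes roughly one to two weeks across a population. The dose is modest, at 4 × 10^7 genomes per side, and so is unlikely to speed this up. Existing HCN1 messenger RNA and protein must then decay, probably over several more days to a week or longer. Substantial loss of current therefore needs roughly two to three weeks. For the full early effect to appear, it would need to be nearly complete within one. Final histology cannot reveal this lag, because GFP at five weeks says nothing about current during the first sessions.

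If the effect averages roughly 0–10% in sessions 1–5, 20% in sessions 6–10 and 30% in sessions 11–15, the overall reduction is about 20%, or less with incomplete recombination.

Sessions 1–5 will therefore probably show little or no group difference, with both groups escalating. Cre mice should then diverge, approaching a one-third reduction late on, giving a diluted overall effect that twelve mice per group may not resolve. This would falsely suggest that HCN1 matters for maintenance but not escalation. To test escalation during adolescence, the investigator should inject about three weeks before drinking, around postnatal day 7–10, and verify loss of current in littermates at the starting age.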